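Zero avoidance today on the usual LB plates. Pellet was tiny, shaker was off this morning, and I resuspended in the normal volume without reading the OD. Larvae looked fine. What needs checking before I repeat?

My best bet is that the larvae got too few bacteria. With the shaker off, the culture was poorly aerated, and that tiny pellet in the normal volume would have made a weak suspension.

- If any suspension is left, I'll read its OD against my usual value, which is the quickest confirmation.
- I need to find out why the shaker stopped, including any timer setting, and whether it held temperature.
- I'll start a new overnight from a fresh colony, read the OD, and resuspend to my usual density, pooling cultures if the yield is low.

The repeat should include a bacteria-free control and my most reliable responding genotype. If avoidance is still absent at the right density, I'll restreak from the frozen stock and check larval age.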